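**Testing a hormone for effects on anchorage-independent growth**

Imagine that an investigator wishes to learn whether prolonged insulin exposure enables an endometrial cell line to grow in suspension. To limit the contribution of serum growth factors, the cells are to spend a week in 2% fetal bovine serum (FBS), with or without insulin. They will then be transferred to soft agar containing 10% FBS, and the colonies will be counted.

A soft agar count arises in two stages. Cells first live in a preculture on plastic, and those harvested from it must then survive and divide without attachment. Giving every sample the same agar standardizes the second stage but need not erase the first.

The colorectal line LS174T illustrates the difficulty. Untreated cells grow in agar following culture in 10% FBS, whereas some five days in 3% leaves them growing poorly, although both agar layers contain 10%. The observation is anecdotal, and its reach across lines, serum levels and durations remains open. Wherever it applies, a treatment that sustains or recovers existing growth can be mistaken for one that creates it. A serum-matched control alone cannot distinguish these outcomes, so the check should be built into the experiment.

First, divide a single stock into insulin-treated cells in 2% FBS, untreated cells in 2%, and untreated cells in 10%. The untreated 2% culture is the reference for insulin's effect in reduced serum. The 10% culture is the reference for the parental line's capacity.

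Second, collect the cultures by an identical method and determine their viable cell counts. Embed the same number from each, such as 5,000 per well in a 96-well plate.

Third, allow the same incubation time and apply one definition of a colony throughout. A parallel assay on plastic is no substitute, because attached and unattached colony formation can move in opposite directions.

Finally, let the untreated cultures determine the design. When their counts are similar, the treated culture and its serum-matched control suffice for that line and schedule. When the 2% culture underperforms, retain both controls and introduce insulin treatment in 10% FBS. In that case, conclude that insulin raises growth beyond the line's normal capacity only if the added arm outperforms the untreated 10% culture.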